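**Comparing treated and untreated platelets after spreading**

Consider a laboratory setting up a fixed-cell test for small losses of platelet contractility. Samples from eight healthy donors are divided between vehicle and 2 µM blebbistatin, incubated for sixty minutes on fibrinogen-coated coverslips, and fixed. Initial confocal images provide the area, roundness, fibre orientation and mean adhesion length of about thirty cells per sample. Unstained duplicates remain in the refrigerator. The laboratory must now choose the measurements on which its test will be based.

The decisive detail is the dose. At 2 µM, blebbistatin substantially lowers traction but is roughly tenfold too dilute to disturb roundness or fibre orientation. Adhesion length is also nearly unchanged, even at nanometre-scale resolution. These quantities therefore belong among the controls, and the test should rest on molecular packing, which does loosen.

Three readouts describe packing. Actin bundling is the background-subtracted integrated phalloidin intensity of a STED profile across a bundle, divided by the bundle's width. Myosin IIA clustering is the median intensity per cell of consistently thresholded STED clusters. Both decline under mild inhibition. Vinculin organisation is obtained on separate coverslips by STORM, followed by DBSCAN within adhesions, for which 17 nm and 15 points are suitable starting values. Nanocluster area rises, while density, defined as localisations divided by cluster area, falls.

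Each donor's samples require simultaneous staining and identical acquisition, and the analysis compares paired donor summaries. As these trends are not yet widely established, their size should be estimated in a pilot and the loss of force verified on micropost arrays.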